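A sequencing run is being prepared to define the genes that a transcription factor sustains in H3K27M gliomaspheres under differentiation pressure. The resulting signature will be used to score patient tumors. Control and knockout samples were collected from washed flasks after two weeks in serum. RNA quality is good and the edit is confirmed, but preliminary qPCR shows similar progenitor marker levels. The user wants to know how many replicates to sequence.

**Likely cause:** The harvest came before spheres could regrow and retained only attached cells. Attached controls can silence the factor, so extra replicates may simply compare two populations that both lack it.

**Remedy:** Repeat the culture, retaining floating cells throughout the die-off. Count re-emerging spheres at four to five weeks to see whether the genotypes diverge. At week 10, sequence spheres and adherent cells as separate samples, alongside baseline and day 3 RNA. If controls produce no spheres over a few months, this line cannot supply a sphere signature.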